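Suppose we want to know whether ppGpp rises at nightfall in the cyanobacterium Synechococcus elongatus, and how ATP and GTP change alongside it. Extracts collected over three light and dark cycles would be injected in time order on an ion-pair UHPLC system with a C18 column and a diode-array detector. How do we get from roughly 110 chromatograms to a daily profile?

A hasty profile could present a change in the column as a change in the cells. Integrated area reflects concentration only while the same whole peak is captured and its neighbours are excluded.

The first condition can fail with use. With E. coli extracts, ppGpp splits after 30–50 runs on one core-shell C18 type, and possibly others. Routine washing with 50 mM EDTA at pH 8.0 reverses this, so splitting need not end a column's reported life of about 250 runs.

Our organism and instrument might differ. We therefore shuffle the injection order and inject freshly thawed standard every ten runs. If it deforms, we verify pH tolerance, try the wash between mostly-water rinses, re-equilibrate and reinject.

The second condition is independent of the first. In E. coli extracts, even washed C18 resolves induced ppGpp poorly and misses pppGpp by UV, so both require a separate separation.

We will therefore take ATP and GTP from C18 and the alarmones from strong anion exchange, after verifying that run with spiked cyanobacterial lysate.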